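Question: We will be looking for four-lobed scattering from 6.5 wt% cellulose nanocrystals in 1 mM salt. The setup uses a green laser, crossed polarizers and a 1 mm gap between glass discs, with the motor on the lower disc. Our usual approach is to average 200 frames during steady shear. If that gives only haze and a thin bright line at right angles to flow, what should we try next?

Best answer: Consider what goes into that average: the suspension, plus every bit of window that travels through the beam. Averaging suppresses random noise, but it preserves anything the equipment adds systematically, and turns an occasional contribution into an apparently steady one.

Your line could be such a contribution. Discs or optics can make streaks in that direction even between crossed polarizers, at some disc angles and not others. Dust is a possible source, though unconfirmed. You could end up reporting flow-aligned domains and no lobes, when the line belongs to the rheometer and the lobes are simply hidden. More frames or a longer exposure wouldn't separate the two.

So take the sample out. Keep the beam position, polarizers, exposure and gain, and save separate images at several rotations of the lower disc, and ideally the upper one. Don't stop at the first clean image. If the line turns up, clean the optics or find a clear position, then measure again. If it persists, choose sectors wide enough to cover it in the blanks, and omit those pixels from every frame before computing intensity against azimuth. Don't mask a line that the blanks never show, as it may be real.

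Masking may still not reveal four reproducible peaks at this concentration. In that case call the lobes unresolved, and give the control and the masked sectors in your caption.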